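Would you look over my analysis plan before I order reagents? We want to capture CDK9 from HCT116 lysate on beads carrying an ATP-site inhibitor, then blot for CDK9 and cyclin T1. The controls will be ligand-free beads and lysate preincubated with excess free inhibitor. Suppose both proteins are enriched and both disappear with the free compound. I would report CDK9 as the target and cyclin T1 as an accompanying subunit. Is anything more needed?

Your plan is sufficient for that conclusion. Cyclin T1 is a stable subunit of the CDK9 complex, and it has neither an ATP pocket nor a bromodomain. The inhibitor binds the kinase, and the cyclin comes along.

The proteins for which this reasoning can mislead are BRD2, BRD3 and BRD4. They are enriched together by varied kinase-inhibitor beads, and their bromodomains offer a binding site of their own, which LY294002 is known to use in BRD4. Assigning them calls for separate competitions with a BET inhibitor and MgATP, even when CDK9 is present. You are assigning a cyclin, so a JQ1 sample would add nothing you need.

Split a single lysate among your three conditions, keep the solvent concentration and bead volume equal, and run the eluates beside an input sample. Enrichment over ligand-free beads and loss with free inhibitor will establish that capture is specific. The known architecture of the complex tells you which subunit holds the compound. If the bands behave as you suppose, report CDK9 as the target and cyclin T1 as its passenger.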